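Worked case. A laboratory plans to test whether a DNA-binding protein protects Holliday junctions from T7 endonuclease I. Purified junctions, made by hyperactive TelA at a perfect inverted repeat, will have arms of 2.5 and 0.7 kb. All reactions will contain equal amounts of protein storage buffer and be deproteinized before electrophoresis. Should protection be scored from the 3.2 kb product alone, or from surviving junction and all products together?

Inhibition by the storage buffer is a common concern, but matching it across tubes controls for that. Less obvious is the reliance on one product, predicted from asymmetric substrates, to report on a symmetric one. If that product proves minor, its abundance says little about total cleavage. A faint 3.2 kb band could then suggest protection when the junction has actually been consumed.

These junctions do yield chiefly single arms, even in brief digests, in keeping with cuts in all four strands. Symmetry is a tentative explanation, and central asymmetry does not dependably restore two-arm products.

Choose the second method. Expect 2.5 and 0.7 kb to dominate, with secondary bands at 3.2, 5.0 and 1.4 kb. Verify that arms are absent from untreated junction and from digested unreacted substrate. Then compare surviving junction, as a fraction of total lane signal, with and without the protein.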